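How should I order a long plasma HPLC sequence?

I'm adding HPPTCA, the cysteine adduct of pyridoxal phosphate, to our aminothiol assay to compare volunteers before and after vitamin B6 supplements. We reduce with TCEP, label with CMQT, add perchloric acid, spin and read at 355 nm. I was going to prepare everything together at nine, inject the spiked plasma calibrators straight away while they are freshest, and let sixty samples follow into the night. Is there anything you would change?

Move your first injection to the afternoon. As planned, your calibration slope would be too shallow, and later samples would read far too high.

Free thiols take up CMQT within minutes, but HPPTCA has its sulfur tied up in a ring. It reacts with the unused reagent only once acid is present, probably because the ring opens. Its signal climbs for around five hours and then stays level for two days or more. Cysteine hardly moves throughout, so a steady cysteine control proves nothing about HPPTCA.

1. Acidify calibrators and samples, and note the time.
2. Give them all five hours on the bench. Avoid cooling, neutralization and any cleanup that strips out CMQT.
3. Centrifuge for ten minutes at 12,000 × g and 4 °C.
4. Run the supernatants overnight from a room-temperature tray.

The five-hour figure rests on a single laboratory's work. Beforehand, reinject one spiked preparation every hour and once the next morning, then fit your sequence within the flat region. Recheck whenever temperature, acidity or CMQT excess changes.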